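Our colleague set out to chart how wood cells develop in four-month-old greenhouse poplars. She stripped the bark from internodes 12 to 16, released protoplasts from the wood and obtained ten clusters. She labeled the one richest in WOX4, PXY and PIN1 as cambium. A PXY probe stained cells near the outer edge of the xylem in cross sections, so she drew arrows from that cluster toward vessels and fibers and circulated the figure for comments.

First identify the ray, vessel and fiber clusters against whole transcriptomes of those cells, microdissected from matching internodes. Require correlation and shared upregulated genes to agree, then seek origins among the clusters left over. Her "cambium" may be a ray endpoint, because rays express these markers and most initials come off with the bark. The staining cannot decide this, as rays pass through the youngest xylem. If the cluster matches rays, its arrow should point inward. Experience across labs is mixed, so she should test that match before relabeling.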